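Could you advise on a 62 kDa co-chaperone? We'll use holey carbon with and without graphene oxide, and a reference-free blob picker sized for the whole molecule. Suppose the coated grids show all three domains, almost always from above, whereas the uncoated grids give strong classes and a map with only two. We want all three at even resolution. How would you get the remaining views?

Bias from a two-domain picking template is the standard worry, but you aren't using a template. The thing to question is whether strong averages represent everything collected. Their strength comes from headcount, so an uncommon form can be present in thousands of copies and still leave no mark. Your two-domain map could make the uncoated grids seem useless when they also hold three-domain particles.

I'd look there first, since such survivors can lie in orientations that graphene oxide lacks, though this is documented for only one protein. Reload every pick, exclude the large two-domain classes, and repeat 2D classification with more classes until you stop finding complete views. Save those with secondary structure and the third domain, however small. Don't count on 3D classification to find them. If they add views, refine them with the coated-grid particles. If not, test tilting at 30–35°, checking that the extra coverage repays the signal lost.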